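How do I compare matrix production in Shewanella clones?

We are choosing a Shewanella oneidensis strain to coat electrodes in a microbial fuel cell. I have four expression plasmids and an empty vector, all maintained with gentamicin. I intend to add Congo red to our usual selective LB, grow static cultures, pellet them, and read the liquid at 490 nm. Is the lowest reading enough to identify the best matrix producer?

Best answer: Take the gentamicin out first. It can precipitate Congo red, and that dye pellets just as bound dye does. A gentamicin blank won't reliably compensate, since cells may alter the precipitation.

Keep selection in your overnights, pellet them, and resuspend in antibiotic-free LB. Omit gentamicin from all assay cultures and controls. Then compare percent bound, 100 × [1 − (sample − undyed culture)/cell-free dye medium], allowing for biomass.

The evidence is only qualitative. To check it, incubate and spin sterile dye medium with and without gentamicin, looking for a red pellet or lower absorbance.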